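An instrument that cannot resolve a group reports one individual with the whole group's material.

Purified gene delivery vectors, for instance, can cluster in plain buffer, probably through surface sugars once protective serum proteins are gone. Sizing by light scattering then reports particles several times larger than any single vector.

Likewise, Candida yeast lacking a wall-cutting enzyme stay connected in rich broth, and a cytometer records each cluster as one unusually bright cell. Growth on a particular nutrient-poor agar separates them, for unknown reasons. In both cases, a property of the group is assigned to one member.

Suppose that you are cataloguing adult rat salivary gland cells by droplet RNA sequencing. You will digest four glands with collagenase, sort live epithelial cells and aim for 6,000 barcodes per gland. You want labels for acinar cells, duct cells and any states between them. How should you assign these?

A barcode reports whatever arrived together. Acinar cells join duct cells where the two structures meet, so an undigested pair could appear as one RNA-rich transitional cell. Unlike the yeast, the tissue cannot be grown apart beforehand, so the check belongs in the analysis.

Estimated doublet rates in other epithelia reach roughly 30%, even with sorting, probably because neighbors stay attached. Suspect the same here, whatever the loading table predicts.

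1. Cluster each gland separately. Score cell cycle and keep proliferating clusters.
2. Check each mixed cluster for UMI and gene counts above both parents, and for a lack of unique markers.
3. See whether DoubletFinder calls concentrate there, starting at a 20% expected rate.
4. Average the parents' mean normalized profiles. Look for a correlation with the cluster of at least 0.99, comparing each parent alone too.
5. Remove clusters meeting every criterion as putative doublets. Confirm any remaining intermediate in tissue sections before naming it.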